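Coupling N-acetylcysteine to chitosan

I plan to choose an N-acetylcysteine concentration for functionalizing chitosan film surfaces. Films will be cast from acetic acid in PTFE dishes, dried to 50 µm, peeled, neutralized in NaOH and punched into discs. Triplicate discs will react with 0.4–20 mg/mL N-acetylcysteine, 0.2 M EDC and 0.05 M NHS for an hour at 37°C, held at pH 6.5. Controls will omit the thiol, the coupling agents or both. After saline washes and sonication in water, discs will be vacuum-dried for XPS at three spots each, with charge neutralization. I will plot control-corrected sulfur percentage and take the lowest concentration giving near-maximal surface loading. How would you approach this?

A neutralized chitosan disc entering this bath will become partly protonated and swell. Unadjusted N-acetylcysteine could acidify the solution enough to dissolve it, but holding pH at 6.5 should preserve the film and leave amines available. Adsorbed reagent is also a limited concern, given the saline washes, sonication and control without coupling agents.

Could sulfur rise along the series without more N-acetylcysteine being attached to chitosan? That would need something else within the roughly ten nanometres sampled by XPS to hold it through washing. It is a real risk when chitosan is an ultrathin coating on a metal such as gold, where excess thiol can bind the support and apparently displace the film. High sulfur could then mark a damaged coating. These discs, however, are peeled from PTFE and react with no support at all. At 50 µm they are thousands of times thicker than the sampling depth, so slight erosion would only uncover more chitosan.

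Some attached thiols may oxidize or react with EDC, but those molecules still count toward surface loading, which is the stated aim. Chitosan has essentially no sulfur of its own, and the omission controls account for background and adsorption. Three spots on each of three discs will show whether a plateau stands out from the scatter, while charge neutralization deals with the insulating film.

I would run the 0.4–20 mg/mL series as planned and take the lowest concentration at which control-corrected sulfur levels off.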